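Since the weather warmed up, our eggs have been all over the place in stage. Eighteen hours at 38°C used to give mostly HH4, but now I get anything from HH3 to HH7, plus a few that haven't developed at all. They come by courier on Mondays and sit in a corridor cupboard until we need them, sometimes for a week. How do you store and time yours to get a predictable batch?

The cupboard is the likeliest culprit. Above the low twenties Celsius, embryos creep forward, while a week of warm storage delays or kills others.

- Store eggs blunt end up at 14 to 16°C with about 75% humidity. A wine cooler with a water tray works well, but a fridge is too cold.
- Rest them overnight after delivery and use them within four or five days.
- Allow a consistent two hours at room temperature, then incubate at 38°C, checked at egg height.
- Open three at 16 hours to judge timing, and set a third extra, as a stage either way is normal.

Next Monday, open six on arrival. Any streaks mean overheating before delivery, so request insulated overnight shipping. If cool storage leaves many undeveloped, ask the supplier about summer fertility.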